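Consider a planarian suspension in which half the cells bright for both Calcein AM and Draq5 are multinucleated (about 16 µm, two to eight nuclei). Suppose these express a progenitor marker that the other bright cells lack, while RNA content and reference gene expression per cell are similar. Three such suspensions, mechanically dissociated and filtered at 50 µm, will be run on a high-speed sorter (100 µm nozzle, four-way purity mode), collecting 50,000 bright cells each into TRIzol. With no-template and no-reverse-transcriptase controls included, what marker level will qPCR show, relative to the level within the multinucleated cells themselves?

Your comparison is between a mixture and its marker-positive component, so the result depends on the share of reference RNA that the multinucleated cells contribute. Normally I would worry that larger cells contribute more, but you have specified similar RNA content and reference expression per cell. Their share of the signal should therefore follow their share of the collected cells.

That leaves the possibility that sorting changes this share, an error that reference gene normalisation would not cancel. Large cells can be more fragile or deflect less cleanly. However, 16 µm is only about a sixth of the nozzle diameter and well below the filter size, which is comfortable for routine sorting. Purity mode rejects events mainly because another particle is nearby, which should affect both types similarly. Cells damaged at the nozzle also need not survive, since their RNA counts as long as it reaches the TRIzol in the drop.

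For scale, recovering the large cells only 80% as efficiently as the others would lower their share from 50% to 44%, a shift of less than 0.2 cycles. Reducing it to a third would require losing half of them selectively, which is unlikely with these settings. A tight singlet gate could do that, so make sure your gate includes the large cells counted in the original half, and keep the tube gently mixed.

You should see about half the marker level found in the multinucleated cells themselves. With efficient amplification, that means a reference-normalised Ct roughly one cycle higher in each of the three preparations, assuming your negative controls are clean. The reduction comes from dilution by the marker-negative bright cells, so doubling the measured level gives a reasonable estimate for the multinucleated cells.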